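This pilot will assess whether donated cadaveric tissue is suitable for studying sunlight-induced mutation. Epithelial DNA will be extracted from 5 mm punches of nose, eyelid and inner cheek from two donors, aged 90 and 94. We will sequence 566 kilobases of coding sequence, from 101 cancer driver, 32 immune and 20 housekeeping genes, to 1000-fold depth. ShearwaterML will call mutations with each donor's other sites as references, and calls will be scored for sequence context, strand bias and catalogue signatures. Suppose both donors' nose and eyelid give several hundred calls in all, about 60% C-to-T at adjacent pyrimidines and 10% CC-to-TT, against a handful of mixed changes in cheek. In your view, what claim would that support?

The first thing I would weigh is whether a panel rich in selected cancer genes could distort the spectrum. Selection enlarges clones carrying particular mutations, and the panel's base composition affects which changes can occur, so both can shift the proportions somewhat. But selection acts on the consequences for a protein and has no general preference for adjacent pyrimidines. To explain your result, it would have to generate dozens of CC-to-TT changes, which are rare without ultraviolet light, while sparing cheek sequenced on the same panel. That is implausible.

Post-mortem damage is the other candidate, since cytosine deamination also reads as C-to-T. However, scattered lesions seldom recur at one position often enough to pass ShearwaterML's error model, and they would not produce abundant tandem changes. They should also affect the cheek. The contrast in both donors argues strongly against this explanation.

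Your result would support the claim that cadaveric epithelium, even from donors in their nineties, retains recoverable somatic mutations with a characteristic ultraviolet signature at sun-exposed sites, and is therefore suitable for a larger study of sunlight-induced mutation. An excess of pyrimidine changes on the untranscribed strand and a match to SBS7 and DBS1 would reinforce that. I would describe the counts as mutations in clones large enough to detect at this depth, so the nearly empty cheek samples do not imply mutation-free tissue, and the site ratio is not a per-cell mutation rate. For a feasibility pilot, this would be a clear success.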